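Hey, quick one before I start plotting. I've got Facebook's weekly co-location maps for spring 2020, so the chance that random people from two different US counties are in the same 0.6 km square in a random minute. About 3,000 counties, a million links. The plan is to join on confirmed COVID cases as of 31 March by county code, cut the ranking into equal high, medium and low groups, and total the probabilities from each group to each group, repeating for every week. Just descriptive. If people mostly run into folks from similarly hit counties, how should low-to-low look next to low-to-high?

The first concern is whether grouping and summing could manufacture segregation. With about 1,000 counties per group, labels unrelated to the network would give nearly equal expected totals in every cell, so the split alone creates no within-group excess. Links must be counted in both directions, however. Counting each pair once gives roughly 500,000 possible low-to-low pairs against a million low-to-high pairs, which could hide a twofold preference.

Geography and population matter more for interpretation. Low-count counties in March 2020 were largely small, rural and near one another, and two random residents of small neighbouring counties have a comparatively high chance of meeting. This could account for much of the pattern, but it would still be a true description of mixing between similarly hit counties. The totals represent summed pairwise probabilities, so they should not be labelled as numbers of encounters.

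If people mostly meet others from similarly hit counties, low-to-low should be clearly larger than low-to-high. It should be the stronger cell in a three-by-three heatmap and the higher line in each week that the pattern holds, even if both fall during lockdown.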